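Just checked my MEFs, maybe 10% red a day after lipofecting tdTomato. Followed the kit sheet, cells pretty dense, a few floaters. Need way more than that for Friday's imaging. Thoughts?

My best bet is that they were too dense. MEFs lipofect poorly anyway, often around 10 to 30% for primary cells, and crowding slows the division that helps plasmid reach the nucleus. A few floaters are normal. Look again at 48 hours, since dim cells will brighten, but set up another round now.

Replate so they're 50 to 70% confluent at transfection, roughly 25,000 to 40,000 cells per well of a 24-well plate the day before, directly on your imaging surface. Transfect on Wednesday ideally, or Thursday at the latest. If time is short, add the complexes to freshly trypsinized cells as you plate them. Use the youngest cells you have, because primary MEFs often start senescing around passage 5. If they're large, flat and slow growing, changing density won't rescue them.

The next suspect is the reagent ratio. With Lipofectamine 3000, try 500 ng DNA and 1 µL P3000 with 0.75, 1 or 1.5 µL lipid per well, complexed in 50 µL Opti-MEM for 10 to 15 minutes. With another reagent, try 2, 3 and 4 µL per µg DNA. Change the medium after 4 to 6 hours if they look stressed, and use endotoxin-free DNA if you can. Give one well of HEK293 cells the same mix, if anyone has some. If those light up, the MEFs are the limitation, and if not, replace the DNA or reagent.

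On the same plate, try 250, 100 and 50 ng DNA, keeping the lipid at your middle volume and adding no carrier DNA. Excess plasmid can trigger antiviral defenses that may suppress expression, so less sometimes gives more positive cells. MEFs often sense DNA strongly, but may not benefit, so compare both the red fraction and brightness with your full-dose wells.

If you really need over half of them red, I'd borrow a Nucleofector or Neon and use the manufacturer's MEF settings, as that's your best chance by Friday. Start with extra cells to cover the losses. Lentivirus also works well, but only helps this week if it's already made and you have about three days.

Keep the current plate as a backup. For single-cell imaging, 10% still gives you thousands of red cells, and you could sort and replate them by Thursday if you need mostly positive fields.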